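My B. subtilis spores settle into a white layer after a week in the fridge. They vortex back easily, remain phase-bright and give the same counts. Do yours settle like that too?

That settling is completely normal. Spores are denser than water and don't swim, so they form a white layer within days. Easy resuspension, phase brightness and steady counts mean yours are fine. Just vortex before taking each aliquot.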